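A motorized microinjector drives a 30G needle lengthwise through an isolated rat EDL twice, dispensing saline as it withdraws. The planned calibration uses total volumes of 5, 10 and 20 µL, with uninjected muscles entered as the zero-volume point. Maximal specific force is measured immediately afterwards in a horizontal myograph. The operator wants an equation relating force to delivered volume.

Every injected muscle receives the same punctures, so write F(V) = U × p × g(V), where U is uninjected force, p is the fraction surviving puncture, and g is the fluid's effect, with g(0) = 1.

The intercept is therefore Up. Using U would wrongly attribute needle damage to volume. Expect p near 0.7, far lower than needle area implies, and g near 1 through 20 µL.

These values are provisional, so add time-matched dry passes and test at 100–200 Hz. Then p is dry-pass force divided by U, and g(V) is F(V) divided by dry-pass force.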